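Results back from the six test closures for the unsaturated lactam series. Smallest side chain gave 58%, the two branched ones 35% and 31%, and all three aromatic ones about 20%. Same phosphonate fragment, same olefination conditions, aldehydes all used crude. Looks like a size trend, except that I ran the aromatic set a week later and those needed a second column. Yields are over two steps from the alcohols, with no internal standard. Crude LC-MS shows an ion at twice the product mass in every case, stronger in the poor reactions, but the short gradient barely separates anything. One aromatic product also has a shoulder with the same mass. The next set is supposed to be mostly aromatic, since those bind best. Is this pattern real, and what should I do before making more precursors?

The trend is plausible, but these results don't establish it. The aromatic set differs in date and purification as well as side chain, and 35% versus 31% is effectively a tie. My best bet is that bulkier substrates close more slowly and dimerize more, with the second column exaggerating the gap.

First, rerun any retained crudes on a long, shallow gradient. If the double-mass ion has its own retention time, it is probably covalent dimer. If it tracks the monomer and fades relative to it on tenfold dilution, it is a source cluster. Check the shoulder's isotopes too, because half-unit spacing would reveal doubly charged dimer posing as product.

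Then repeat the smallest, one branched and one aromatic substrate side by side, ideally in duplicate on 5 to 10 mg. Use NMR against 1,3,5-trimethoxybenzene to measure the aldehyde and then the crude product. The outcome decides the fix:

- If real dimer rises with bulk, add the aldehyde over four to six hours to a final concentration of about 1 mM, or fivefold below the present value if that is lower.
- If crude yields are similar, the loss is in purification, so switch to a single reversed-phase run.
- If the aldehyde yield is low, or the aromatic result recovers on repeating, suspect oxidation or reagent ageing. Use fresh oxidant and dry reagents, and close immediately.

If these are syringolin-type lactams (12-membered, lysine-derived), also include one aromatic precursor with 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen, installed by reductive amination before phosphonoacetylation. This tertiary amide can largely remove the side-chain penalty, probably by helping the ends meet. Keep Dmb off the amide beside the aldehyde, where it can stop closure altogether, probably through crowding. Remove it afterwards with 9:1 TFA/thioanisole at 50 °C for four hours, which also cleaves Cbz and Boc. For other rings the benefit is uncertain, so test both placements.

A monomeric shoulder is probably an alkene isomer or an epimer. Isolate a little and check the vinyl coupling, which for a disubstituted alkene is about 15 to 16 Hz for E and 11 to 12 Hz for Z. Two E compounds suggest epimerization, so try a milder base system such as lithium chloride with DIPEA. Assay both, since the minor one could be contributing to binding.

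Keep the aromatic series, because binding matters more and 20% can supply assays. Hold bulk precursor synthesis for this one comparison, and if Dmb helps, build it into your shared phosphonate fragment. If closure remains limiting, olefinate first and close by lactamization, though that can also be poor for syringolin-type rings.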